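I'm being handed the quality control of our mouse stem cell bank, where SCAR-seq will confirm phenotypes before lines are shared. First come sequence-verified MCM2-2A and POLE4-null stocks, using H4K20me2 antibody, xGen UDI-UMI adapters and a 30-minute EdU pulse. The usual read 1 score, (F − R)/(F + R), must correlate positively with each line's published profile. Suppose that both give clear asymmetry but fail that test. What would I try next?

I'd be comparing a signed quantity between laboratories, which works only if both define its direction alike. Poor material tends to give weak or noisy signals. Opposite conventions give strong signals that disagree, and they do so for every sample.

If our reads represent the other strand, MCM2-2A will seem to favour lagging and POLE4-null leading. I might decide that the vials had been exchanged, or discard good stocks, and fresh thaws would fail in just the same way.

Our adapters are in fact reported to give the complement of the nascent strand. I know of no explanation or direct comparison, so these characterised lines should have the last word.

Before repeating any bench work, I'd look for an existing strand swap in the pipeline and, finding none, rescore the same reads as (R − F)/(R + F). MCM2-2A should then be strongly negative left of initiation zones and positive to their right, with POLE4-null showing a more moderate, opposite curve. If so, I'd adopt that formula for the bank and rerun a known line whenever the library protocol changes.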